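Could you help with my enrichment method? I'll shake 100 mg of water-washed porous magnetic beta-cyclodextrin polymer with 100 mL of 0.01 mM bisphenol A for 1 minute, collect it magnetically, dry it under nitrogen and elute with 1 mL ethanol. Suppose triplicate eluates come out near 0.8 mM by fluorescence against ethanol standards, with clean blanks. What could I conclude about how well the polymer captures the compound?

Start with the mass balance. Your 100 mL at 0.01 mM contains 1 µmol of bisphenol A, so complete transfer into 1 mL would give 1 mM. Finding 0.8 mM means about 0.8 µmol came through. That is only about 1.8 mg per gram of polymer, a modest loading that a porous cyclodextrin material could plausibly take up in a minute. Trapped sample water can't explain it, since even a whole millilitre would bring just 0.01 µmol.

Could leached cyclodextrin inflate the fluorescence? Inclusion can brighten bisphenol A in water, and a clean blank wouldn't reveal that. However, your polymer is crosslinked and washed, and ethanol greatly weakens inclusion, which is why it works as an eluent. Drying also removes the water that would make the eluate differ from your standards. A substantial enhancement is therefore unlikely.

The other consideration is that 0.8 mM absorbs strongly at the excitation wavelength, with an absorbance of roughly 2 to 3 in a 1 cm cell. Ethanol standards experience the same inner filtering, but the response can flatten there, so read both after dilution into the linear range, around fiftyfold. This is a routine measurement detail and gives no reason to reject a value obtained within a working calibration.

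You could conclude that the polymer captures bisphenol A quickly and efficiently under these conditions, with about 80% overall recovery and 80-fold enrichment. Since that recovery includes losses during magnetic collection and elution, capture itself was at least about 80% within the one-minute contact and collection time. Measuring the depleted water would show whether the remaining 20% was never captured or was lost afterwards. Maximum capacity and selectivity in real samples would need separate experiments.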